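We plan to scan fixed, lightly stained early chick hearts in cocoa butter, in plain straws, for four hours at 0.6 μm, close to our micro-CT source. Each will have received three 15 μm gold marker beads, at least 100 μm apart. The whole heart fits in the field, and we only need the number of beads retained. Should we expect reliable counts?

Best answer. You have soft material spending hours near a heat source, and a sample that warms can deform in ways that realignment won't fix. In embryonic hearts, single-cell layers can blur or collapse, probably through radiant heating. Anyone studying those layers should put reflective Mylar around the straw.

That may well happen to your tissue, but it spoils an answer only when the answer depends on fine shape or position. A sagging membrane might carry a bead a little way. It can't destroy one or create another, and gold of that size remains conspicuous with a softened edge.

So yes, expect reliable counts. The butter's crystals won't supply false beads, as it images uniformly at this resolution. Use your plain straws, correct drift as usual, threshold well above the tissue intensity, and count.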